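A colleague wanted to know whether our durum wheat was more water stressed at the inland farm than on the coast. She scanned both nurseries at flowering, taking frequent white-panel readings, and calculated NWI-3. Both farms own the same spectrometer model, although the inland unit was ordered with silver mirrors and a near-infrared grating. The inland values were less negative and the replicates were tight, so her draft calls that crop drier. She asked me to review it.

The conclusion is not yet supported, because the optics changed along with the farm. NWI-3 is (R970 − R880)/(R970 + R880), and different mirrors or gratings can offset it despite white referencing. Reading R970/R880 just 2% too high adds about 0.01, making wheat look drier. Every replicate would share that error. Evidence on the size and direction of such offsets is thin, so she must measure hers.

She should bring the units together and scan the same wet and dry plots simultaneously, matching height, field of view, panel and smoothing. For each plot, she should calculate d = coastal unit's index − inland unit's index, then graph d against the pair's mean. If there is no trend, she can add the mean d to the inland data. A trend calls for a slope and intercept from Deming regression. Corrected differences on held-out plots should center on zero, and the farm contrast counts only if it exceeds the combined calibration and sampling uncertainty.

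Until then, the draft should say that farm and instrument effects cannot be separated.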